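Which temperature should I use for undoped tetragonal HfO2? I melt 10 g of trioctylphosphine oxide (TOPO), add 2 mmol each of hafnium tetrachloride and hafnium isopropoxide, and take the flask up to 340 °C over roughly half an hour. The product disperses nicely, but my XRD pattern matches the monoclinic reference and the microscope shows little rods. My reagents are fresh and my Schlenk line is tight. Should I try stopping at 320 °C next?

The change you need is to add the precursors after the TOPO is fully hot. Your crystals probably nucleate during the warm-up, between 200 and 340 °C, and stopping lower leaves you inside that window. Hot addition is thought to skip it, producing small, rounded crystals whose surface energy stabilizes the tetragonal phase. That mechanism is inferred, and no ramp rate is known to be fast enough as a substitute.

Mix your two solids dry in a glovebox and seal them in a glass vessel that fits the flask. Heat the degassed TOPO alone under argon to 340 °C, then pour in the powder in one portion against flowing argon while stirring hard. Work shielded in a hood, as the fumes are flammable and corrosive. Expect dots around 4 nm long. At 390 °C they stay tetragonal and come out a little smaller.

Start with a two-hour hold, refine it with aliquots, and wash with acetone at about 80 °C. Repeat your XRD and size a few hundred particles at low electron dose, since intense imaging can turn them monoclinic. An aspect ratio of 2 or more means you should check your addition temperature.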